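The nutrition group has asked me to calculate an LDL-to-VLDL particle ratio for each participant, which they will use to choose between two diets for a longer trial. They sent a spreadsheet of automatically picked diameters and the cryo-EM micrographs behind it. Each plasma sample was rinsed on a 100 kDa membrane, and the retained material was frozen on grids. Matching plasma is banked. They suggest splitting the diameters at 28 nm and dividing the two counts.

The division is easy, but I cannot trust the numerator. The membrane keeps antibodies, fibrinogen and some albumin through rinsing. Seen through the whole ice layer, these proteins hide LDL while VLDL stays discernible, and the picker may also mistake grains for small particles. A difference in residual protein or ice thickness could then pass for a diet effect.

I will request NMR particle measurements on the banked plasma and calculate the ratio from those. Reimaging after a 35 nm size exclusion column would not rescue it, since that removes LDL along with the background. Grid counts are not plasma concentrations anyway, because particles can stick to carbon.

The existing images can still give VLDL sizes. I will validate picks of filled 30–80 nm spheres by hand, separate out occasional bilayer vesicles and relabel 18–25 nm picks as putative LDL.

I have no correction factor, since the evidence for masking is only qualitative. Imaging equal amounts of purified LDL in buffer and in our retentate would show whether it is substantial here.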